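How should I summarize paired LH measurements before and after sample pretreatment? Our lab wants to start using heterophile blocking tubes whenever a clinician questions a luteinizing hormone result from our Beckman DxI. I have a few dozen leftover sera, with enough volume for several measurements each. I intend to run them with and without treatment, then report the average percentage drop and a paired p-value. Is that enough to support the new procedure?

No, because on the DxI these tubes can push LH falsely upward. Expect most sera to move very little and a sizable minority to jump anywhere from twofold to fortyfold. An average describes neither group, and a nonsignificant test can conceal huge individual errors. The suspected, unproven cause is blocker mouse antibody interacting with the assay's goat anti-mouse particles.

The most useful addition is a second platform, such as Roche Cobas, where treatment has little effect. Run both aliquots on both instruments, and include several interference-free sera, since a single control could miss a sporadic jump.

Plot treated/untreated ratios on a log axis. Alongside a Wilcoxon signed-rank test, give their median, range, and the fractions that doubled or halved. Flag changes exceeding 2.8 times your replicate coefficient of variation, and estimate the normal instrument bias from untreated pairs.

A Beckman-only rise suggests an artifact and must never be released as corrected LH. A fall into agreement supports real interference. Investigate untreated disagreements regardless. Evidence on frequency is limited, so let your own pairs establish it for your tubes.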